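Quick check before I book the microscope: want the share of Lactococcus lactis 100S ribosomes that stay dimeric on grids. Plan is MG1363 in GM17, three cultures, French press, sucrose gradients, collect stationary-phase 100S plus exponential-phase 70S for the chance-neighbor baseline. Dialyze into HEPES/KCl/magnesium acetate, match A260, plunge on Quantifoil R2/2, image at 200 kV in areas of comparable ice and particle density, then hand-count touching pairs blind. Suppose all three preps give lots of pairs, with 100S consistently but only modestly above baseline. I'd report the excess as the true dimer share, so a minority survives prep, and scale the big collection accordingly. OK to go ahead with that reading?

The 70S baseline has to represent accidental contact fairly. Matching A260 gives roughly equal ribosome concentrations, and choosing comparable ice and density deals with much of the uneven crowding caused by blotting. But does sedimenting at 70S mean that a ribosome cannot pair later? L. lactis dimerizes through long-form hibernation promoting factor, HPF, which can be present during growth and joins ribosomes by binding to itself. A monomer carrying it could be collected in the 70S peak and then find a partner during dialysis or grid preparation. The gradient only reports its state during the spin.

Lots of pairs in your control could therefore include many real dimers, and a count of touching particles cannot tell these from crowding. Subtracting them would leave a modest excess even if most 100S ribosomes survived, and all three preps would agree because they share the bias.

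I wouldn't report minority survival or scale the collection from that excess. Book a pilot and classify pairs in both samples, counting as dimers only those with a reproducible 30S–30S contact, allowing some rotation about it. With D dimers and M monomers, take 2D/(2D+M) as each sample's dimer share, without subtracting one from the other, and size the collection from that.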